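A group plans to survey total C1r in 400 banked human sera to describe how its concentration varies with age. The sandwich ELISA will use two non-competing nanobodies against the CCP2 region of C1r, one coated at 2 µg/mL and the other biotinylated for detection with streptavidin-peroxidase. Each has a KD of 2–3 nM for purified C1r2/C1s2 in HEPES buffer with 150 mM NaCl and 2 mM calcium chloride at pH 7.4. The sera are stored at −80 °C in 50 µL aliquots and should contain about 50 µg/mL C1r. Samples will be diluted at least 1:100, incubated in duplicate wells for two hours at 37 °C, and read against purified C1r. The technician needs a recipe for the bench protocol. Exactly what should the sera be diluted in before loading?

The natural choice is the calcium-containing HEPES buffer in which your nanobodies were characterized, plus blocker. However, those affinities describe purified C1r2/C1s2. In serum, most of that tetramer is bound to C1q, while your standard is C1r alone.

Competition between the nanobodies is already excluded, and sensitivity should be ample, since 50 µg/mL divided by 100 is 500 ng/mL. What remains untested is whether both CCP2 epitopes are accessible inside assembled C1. If they are partly hidden, you could get excellent duplicates while under-reading C1r, and an age trend could reflect C1q or complex assembly. Dilution alone may dissociate C1 only partly.

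High salt could release C1q, but might also weaken nanobody binding. EDTA is more direct, because C1r's associations with C1q and C1s require calcium. Removing it releases C1r dimers resembling your standard. Could that destroy the epitopes? It is unlikely, because the calcium sites lie in the CUB and EGF domains, not CCP2. EDTA will not remove covalently bound C1 inhibitor, but that attaches to the protease domain, making it a smaller concern.

I would use 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, 0.05% v/v Tween 20 and 1% w/v BSA, adjusted to pH 7.4 after adding the EDTA, with no added calcium. Use it for standards, blanks and every serum dilution. Hold the initial 1:100 dilution for 30 minutes at room temperature, then dilute further into the standard curve's range before loading.

I am fairly confident that this will measure total C1r more faithfully, although masking in calcium is only an inferred risk. Before thawing the full collection, run one plate to confirm that purified C1r gives comparable curves in EDTA and calcium, and that a few sera diluted in the EDTA buffer run parallel to the standard.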